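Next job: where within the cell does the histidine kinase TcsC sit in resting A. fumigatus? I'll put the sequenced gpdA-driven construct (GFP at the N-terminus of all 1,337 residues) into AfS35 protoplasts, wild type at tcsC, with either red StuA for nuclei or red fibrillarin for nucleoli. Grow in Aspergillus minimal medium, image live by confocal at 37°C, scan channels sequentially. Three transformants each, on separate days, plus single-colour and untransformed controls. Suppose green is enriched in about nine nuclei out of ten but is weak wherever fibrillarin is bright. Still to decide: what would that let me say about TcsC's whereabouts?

GFP tagging works best on soluble proteins with a free end that carries no targeting signal, so I ask whether TcsC qualifies. Many histidine kinases span membranes, but TcsC is a soluble group III kinase, with no signal peptide for GFP to mask. The tag could still impair signalling, which native TcsC would conceal. To mislead me about location, though, it would have to create nuclear enrichment. Misfolding would more likely give cytoplasmic clumps, and cleaved GFP would spread through both compartments. An intact fusion of roughly 175 kDa is too large to drift readily into nuclei, so enrichment points to real import.

I also rely on gpdA-driven amounts behaving like native ones. Excess protein could saturate a cytoplasmic anchor, but a consistent pattern across transformants and between dim and bright hyphae would make that an unlikely explanation.

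I could therefore say that GFP-TcsC is enriched in the nuclei of unstressed hyphae, mainly in the nucleoplasm and relatively depleted from nucleoli. That is the likeliest location of TcsC itself, with the tag and promoter stated. Claiming that the fusion also signals normally would take complementation of a tcsC deletion.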